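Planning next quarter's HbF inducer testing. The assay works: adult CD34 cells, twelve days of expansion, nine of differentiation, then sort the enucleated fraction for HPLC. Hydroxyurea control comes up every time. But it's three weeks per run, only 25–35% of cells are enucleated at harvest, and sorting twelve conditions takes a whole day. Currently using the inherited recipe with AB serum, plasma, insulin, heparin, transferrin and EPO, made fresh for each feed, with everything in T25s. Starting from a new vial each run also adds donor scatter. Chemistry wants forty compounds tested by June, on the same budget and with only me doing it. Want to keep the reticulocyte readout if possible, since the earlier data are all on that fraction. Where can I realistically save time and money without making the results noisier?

I'd bank expanded cells, move into plates and replace sorting with filtration.

Expand two or three donors once and freeze aliquots around day 7 or 8. Each run becomes about two weeks, and you can screen everything on one donor, saving the others for confirmation. Use 12-well plates with 2 mL per well, or 6-wells if your HPLC needs more material, keeping your usual density and medium depth. Make base medium weekly from single serum and plasma lots, adding EPO at feeding.

Syringe leukocyte filters retain nucleated cells and pass reticulocytes, so twelve conditions should take an hour or two. Recovery can be half or less, so check yield, Hoechst purity and cost per sample. If filters disappoint, screen unsorted lysates and sort only the hits.

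If your base is IMDM, it may be limiting enucleation. Try differentiating in human plasma-like medium (HPLM) with just 2% AB serum, 500 µg/mL holo-transferrin and 3 U/mL EPO. It can give more reticulocytes per well without plasma, insulin or heparin, but could shift baseline HbF.

Spend one run comparing fresh with thawed cells, flasks with plates, your medium with HPLM, and sorted with filtered and unsorted harvests, using vehicle and hydroxyurea. Adopt whichever shortcuts preserve the baseline and fold induction.

Then run two staggered batches of twenty compounds at two doses in duplicate, with both controls on every plate and DMSO matched at 0.1% or less. Freeze washed pellets for batched HPLC. Record cell counts and enucleation too, because toxicity or delayed maturation can masquerade as HbF induction.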